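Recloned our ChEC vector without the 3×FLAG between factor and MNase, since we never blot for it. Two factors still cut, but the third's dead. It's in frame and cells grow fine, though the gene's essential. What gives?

My best bet is that the 3×FLAG was doing a second job as a spacer. Removing it takes over 20 residues out of the tether, and if the third factor's tagged end sits far from the DNA or is crowded by partners, MNase may no longer reach. The other two may simply have better placed ends, or flexible tails that supply the reach. Healthy growth shows that the factor works, assuming this is the only copy, but says nothing about the nuclease.

I'd consider three causes, in this order:

- The linker is too short. Restore the 3×FLAG, for a total linker of about 33 residues. A flexible glycine and serine linker of that length may also work, but composition could matter too. This cause is especially likely if the same factor cut with the old vector.
- This clone has a damaged MNase. An in-frame junction doesn't exclude a PCR mutation further along, so sequence the whole integrated tag and try two independent transformants.
- The cells are living on untagged protein. A retained wild-type copy or proteolytic removal of MNase would both allow normal growth. Check for the untagged allele by PCR, and blot with an antibody against the factor or MNase, expecting a fusion about 17 kDa above native size. A retained allele calls for another clone, and clipping calls for a different linker.

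The quickest way to separate these is to run the independent transformants beside a working factor and the old FLAG version, if you have it. Add 2 mM calcium at 30°C and sample at 0, 1, 5 and 20 minutes. If a sibling cuts, you had a bad clone. If only the FLAG version cuts, it's the linker. A factor with few sites may barely change the genomic band, so check for loss of a qPCR amplicon across a known site before calling it dead.

I'd start retagging with the old vector today, and move MNase to the other terminus if that fails too. Keep the FLAG version as your shared vector. If you plan to compare cut profiles, use the same linker for all three, since its length can affect where the cuts fall.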